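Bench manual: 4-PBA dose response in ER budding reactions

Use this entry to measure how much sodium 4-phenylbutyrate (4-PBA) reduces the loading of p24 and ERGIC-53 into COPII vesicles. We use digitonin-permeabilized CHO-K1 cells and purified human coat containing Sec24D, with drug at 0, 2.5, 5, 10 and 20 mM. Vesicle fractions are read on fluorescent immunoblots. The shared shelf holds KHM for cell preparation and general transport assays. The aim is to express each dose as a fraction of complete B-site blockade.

Run this assay in chloride, and keep acetate out of everything that enters the tube. KHM's acetate can bind the B-site arginines that recognize carboxylates on cargo and 4-PBA. Since the drug binds only in the millimolar range, the buffer could depress baseline loading and understate inhibition.

1. Prepare a tenfold stock of 200 mM HEPES at pH 7.2, 1.1 M KCl and 20 mM MgCl2. Dilute it for use without sorbitol, which these cells do not need.
2. After permeabilizing in KHM, wash and resuspend the cells in the chloride buffer to prevent carryover.
3. Use coat stocks stored in chloride, and bring every tube to 20 mM added sodium with NaCl. Balancing with sodium acetate would put the competitor into your control.
4. Assemble 100 µL containing cells (25 µg protein), drug, 1 mM ATP with a regenerating system, 0.2 mM GTP, 2 µg Sar1, 2 µg Sec23/24D and 4 µg Sec13/31. Allow 10 minutes at 37°C, because longer incubations invite post-ER contamination.
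5. Set up one reaction with Sec24D L750W, which defines complete blockade.
6. Verify intact membranes using ribophorin I and a tube lacking coat. Blockade raises packaging of calnexin, BiP, GRP94 and ERp57 severalfold, so they cannot serve here.
7. Calculate R, the cargo's treated/control ratio divided by the mean ratio of syntaxin 5, membrin, Erv46 and Rer1, to remove changes in vesicle yield. These four must agree. Do not substitute Sec22b, which suits only Sec24A/B.
8. Report fractional blockade as (1 − R for drug)/(1 − R for mutant). Expect 10 mM drug to cut loading by about half, and the mutant to leave a fifth to a quarter of corrected p24.
9. When first setting up, run chloride and acetate at matched ionic strength, with and without drug. The size of acetate's effect on budding remains unestablished.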